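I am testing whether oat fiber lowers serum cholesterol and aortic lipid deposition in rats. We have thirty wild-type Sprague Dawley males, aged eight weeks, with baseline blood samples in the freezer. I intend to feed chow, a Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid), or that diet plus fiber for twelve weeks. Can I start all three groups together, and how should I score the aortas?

The usual approach is to start the whole cohort on the rich diet at once, and its flaw appears when rats lack ApoE or carry human ApoE2. Those animals clear lipoproteins poorly. Knockouts can all die within two weeks, apparently from lung edema, so they need chow or a milder feed first tested for survival.

Your rats are wild type, with normal clearance, and such animals tolerate this recipe for months. Go ahead with all three groups, without a separate survival pilot.

Randomize the animals, record food intake and weight, and follow serum lipids. Reports on this diet differ among laboratories, so confirm through your routine welfare checks that your stock is doing well.

At twelve weeks, take ten frozen sections about 180 µm apart through the aortic valve and stain with Oil Red O. Calculate 100 × stained plaque area / root area and average it within each rat. Compare the fiber group with the unsupplemented Paigen group, using chow as the reference. Expect little plaque, since normal rats resist it.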